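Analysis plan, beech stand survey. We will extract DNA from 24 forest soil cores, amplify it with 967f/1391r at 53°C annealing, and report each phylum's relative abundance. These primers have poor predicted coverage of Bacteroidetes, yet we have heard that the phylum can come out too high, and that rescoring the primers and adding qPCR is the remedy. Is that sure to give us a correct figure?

Under these conditions the pair does overrepresent Bacteroidetes relative to qPCR. The check exposes such disagreement, though it cannot alone say which figure is correct. We will score primers by plain mismatch counts, which can follow sequencing more closely, alongside weighted scores. On the same replicated extracts, we will divide Bacteroidetes qPCR copies by total bacterial copies and look for read shares above or below that fraction. If the difference exceeds replicate variation, we will run a mock community through both methods and replace whichever primers misreport it.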